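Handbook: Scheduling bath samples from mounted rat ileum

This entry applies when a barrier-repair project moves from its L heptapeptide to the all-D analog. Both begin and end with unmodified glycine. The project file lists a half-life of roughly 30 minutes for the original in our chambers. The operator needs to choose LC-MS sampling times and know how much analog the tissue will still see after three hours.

1. Budget for just twice the L half-life, here 60 minutes. Terminal glycines are achiral and remain cleavable beside D-residues, so assuming stability overstates exposure.
2. Compute survival as 2^(−t/half-life). Three hours leaves about an eighth, so sample early.
3. Track products shortened at the N-terminus, the C-terminus and both, because the original's main fragment may become a minor one.
4. Verify the factor, which has limited support and mixed results across laboratories. Take five pilot samples within two hours, regress ln(concentration) on time, and use −0.693/slope as your half-life.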